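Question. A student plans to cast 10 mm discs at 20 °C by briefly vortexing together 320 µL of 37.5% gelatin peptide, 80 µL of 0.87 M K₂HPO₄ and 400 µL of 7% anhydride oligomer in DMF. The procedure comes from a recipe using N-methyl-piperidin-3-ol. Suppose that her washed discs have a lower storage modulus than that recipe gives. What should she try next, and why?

Model answer. One short step is being asked both to dilute a strong stock and to start a solidifying reaction. When these overlap, any temporary separation of the ingredients can become permanent.

Here the phosphate produces a precipitate on contact with the peptide, probably through local salting out, and the oligomer cross-links the mixture before it is uniform. The soft discs could be mistaken for evidence that phosphate is an inadequate base.

She should keep the amounts and change the order, because the precipitate redissolves with mixing. Peptide and phosphate go together first and are mixed thoroughly for at least 30 s, until entirely clear. Oligomer follows, with a 5 s vortex and prompt casting. She should avoid adding phosphate last, which would leave the precipitate dissolving while the reaction runs.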